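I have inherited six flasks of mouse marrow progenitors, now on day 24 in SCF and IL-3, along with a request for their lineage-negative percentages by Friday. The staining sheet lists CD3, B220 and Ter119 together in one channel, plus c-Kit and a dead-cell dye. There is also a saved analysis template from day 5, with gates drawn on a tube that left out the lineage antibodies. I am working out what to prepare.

After this long in IL-3, I should expect mostly mast cells. They pick up antibodies nonspecifically, so that template's fluorescence-minus-one gate would score their faint staining as lineage expression. My control must contain antibodies that can stick too. I will keep the panel complete, swapping each lineage reagent for an isotype control at matching fluorochrome and concentration. Every tube gets heparin with its Fc block to reduce sticking, and my threshold goes above the control's broad, dim population. The evidence is only qualitative, so I will confirm that fresh marrow positives survive this treatment and threshold.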